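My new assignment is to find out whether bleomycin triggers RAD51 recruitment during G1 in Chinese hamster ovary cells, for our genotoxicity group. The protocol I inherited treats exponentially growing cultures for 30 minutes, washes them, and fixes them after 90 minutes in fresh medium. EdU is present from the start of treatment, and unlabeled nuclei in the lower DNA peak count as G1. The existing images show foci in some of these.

Two hours is long enough for a cell damaged in late G2 or mitosis to divide, and I cannot count on the checkpoint stopping it. Both daughters would sit in the lower DNA peak without EdU. I would correctly call them G1 and wrongly conclude that they were damaged there.

So I need untreated and bleomycin-treated cultures, each with and without nocodazole. I will try 50 ng/mL and adjust to the lowest level that gives accumulating mitoses but no anaphases or telophases in undamaged cells. It goes in 1 hour before bleomycin and stays until fixation, which means adding it to the washes and recovery medium too.

Across three experiments, I will count about 200 G1 nuclei per culture, rejecting mitotic cells and any with doubled DNA content. Then I will compare treated minus untreated between the two arms. Foci that withstand the block support G1 recruitment. Those it removes probably reflect inherited damage, as long as S/G2 cells still make foci in nocodazole. I am extrapolating from limited evidence in irradiated fibroblasts, so either outcome is possible.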